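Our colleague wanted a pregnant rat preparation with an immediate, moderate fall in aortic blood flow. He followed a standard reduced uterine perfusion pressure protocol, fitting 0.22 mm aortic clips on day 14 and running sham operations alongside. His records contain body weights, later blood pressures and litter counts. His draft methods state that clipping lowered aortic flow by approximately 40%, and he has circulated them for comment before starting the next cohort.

Gaps of 0.20–0.23 mm are nearly occlusive when first applied, typically leaving less than a fifth of distal aortic flow. Neither blood pressure nor litter size can support the stated 40%. The draft should give the gap, describe the restriction as severe, and say that flow was unmeasured.

For the next cohort, he should aim for an acute 35–40% reduction by trying 0.43 mm, with 0.38 and 0.48 mm spacers in reserve. This suggestion comes from older calibrations and needs confirming in pilot dams.

The check requires a transit-time probe on the aorta, downstream of the clip and between the renal arteries and the iliac bifurcation. At a constant anesthetic depth, ten minutes of recording before clipping and five afterward give each dam's percentage reduction as 100 × (1 − after / before). Too large a drop means widening the gap, and too small a drop means narrowing it, always in fine increments.

He should then reassess hindlimb use, fetal survival and blood pressure, since the wider clip may produce a different degree of hypertension.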